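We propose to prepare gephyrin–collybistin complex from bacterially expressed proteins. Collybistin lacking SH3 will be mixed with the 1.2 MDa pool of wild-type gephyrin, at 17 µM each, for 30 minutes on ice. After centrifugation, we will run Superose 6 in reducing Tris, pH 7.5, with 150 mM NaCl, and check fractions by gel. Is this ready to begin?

A two-protein mixture in bare buffer made me pause, since stripping away surroundings can hide a real interaction. A mutant gene activator can likewise seem dead on an isolated DNA repeat yet work on the whole promoter, possibly helped by neighbouring factors.

For that to spoil your experiment, the necessary support would have to be missing. It is missing with isolated gephyrin trimers, which give no column-stable complex even with SH3-lacking collybistin unless brain lipids are added. But your pool consists of the higher oligomers, and these assemble without lipid. Lipid would raise the yield, but you don't need it to obtain complex. Go ahead as written, and collect the void fractions, where both proteins should appear at an apparent mass above 5 MDa.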